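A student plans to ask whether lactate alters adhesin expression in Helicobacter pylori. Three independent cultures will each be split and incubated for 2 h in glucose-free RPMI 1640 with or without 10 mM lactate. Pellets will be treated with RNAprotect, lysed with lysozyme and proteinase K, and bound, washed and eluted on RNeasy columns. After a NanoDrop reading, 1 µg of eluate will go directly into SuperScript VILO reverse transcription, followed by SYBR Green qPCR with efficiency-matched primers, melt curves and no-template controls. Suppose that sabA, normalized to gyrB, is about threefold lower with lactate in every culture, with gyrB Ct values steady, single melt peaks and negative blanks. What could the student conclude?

The protocol has no DNase step or minus-reverse-transcriptase control. RNeasy columns carry over some genomic DNA, which gives the same amplicon as bacterial cDNA, so neither single melt peaks nor negative no-template controls exclude it.

What matters is which way that DNA would push. Both halves of each culture are extracted identically, so they should carry similar amounts. A shared background adds to the sabA signal in both and shrinks the fold difference. For example, transcript levels of 100 and 20, each with 20 units of DNA, would read as threefold instead of fivefold. To create the drop, DNA would have to dominate the sabA signal and be consistently more abundant without lactate, while contributing too little to shift gyrB. That is unlikely across three split cultures.

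The student can reasonably conclude that 2 h in 10 mM lactate lowers sabA mRNA relative to gyrB. The measured threefold change may understate the effect, and DNase treatment with minus-RT controls would settle its size. Whether SabA protein or adhesion also falls is a separate question.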